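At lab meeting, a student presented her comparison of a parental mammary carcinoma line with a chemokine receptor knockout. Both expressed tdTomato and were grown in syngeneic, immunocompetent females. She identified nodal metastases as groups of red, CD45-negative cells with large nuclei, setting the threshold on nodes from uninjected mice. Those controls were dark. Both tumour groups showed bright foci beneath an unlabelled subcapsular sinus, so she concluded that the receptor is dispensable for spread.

The empty subcapsular sinus is the warning, since carcinoma cells arriving in lymph usually settle there first. Foci lying deeper may be follicular dendritic cells, which store tdTomato released by the primary regardless of metastasis. They have large nuclei, form continuous networks and lack CD45, so her definition describes them perfectly. Her dark controls offer no reassurance, because uninjected mice have no reporter to deposit.

Before dismissing the receptor, she should restain for CD21/35 and IgD alongside DAPI. Wherever red strands coincide with a CD21/35-bright network in an IgD-outlined follicle, that signal comes out of the tumour score. So do red granules within CD169-positive macrophages on adjacent sections. Using coded slides from at least three levels, she should count whole, nucleated, reporter-filled cells lacking these markers, with confocal stacks for doubtful cases. The genotypes must be compared at equal primary tumour size to separate dissemination from growth.

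Nobody should assume a particular false-positive rate, as the evidence is narrow. Scoring her nodes with and without the exclusion will show whether her conclusion holds.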